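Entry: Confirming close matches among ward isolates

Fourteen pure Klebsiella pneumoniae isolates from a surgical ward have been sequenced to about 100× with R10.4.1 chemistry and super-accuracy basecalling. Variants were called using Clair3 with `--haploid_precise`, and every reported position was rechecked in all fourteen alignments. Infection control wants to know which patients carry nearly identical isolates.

**Possible fault:** Distances may be too small. Clair3 can mislabel a sound SNP as heterozygous, which this option silently removes. When that happens in every carrier, your recheck never visits the position.

**Remedy:** Call the same alignments with PACU or BCFtools. Filter each caller by its own quality distribution, with allele frequency starting near 0.8. Combine both site lists and recount in all fourteen isolates, entering N wherever a clear majority on both strands is lacking.

For disputed positions, repeat Clair3 without the haploid option. Reinstate only those heterozygous calls backed by the other caller and the reads, because wholesale acceptance makes accuracy worse. Leave uniquely mapped repeats of normal depth unmasked.

**Verification:** Compare alleles and trees between callers, and report conflicting branches as unresolved. Keep mapping as the default, but examine borderline patient links in polished assemblies. This remedy is unbenchmarked and the fault is documented for only one Clair3 version, so validate mapping and assembly calls against Illumina data from several isolates.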